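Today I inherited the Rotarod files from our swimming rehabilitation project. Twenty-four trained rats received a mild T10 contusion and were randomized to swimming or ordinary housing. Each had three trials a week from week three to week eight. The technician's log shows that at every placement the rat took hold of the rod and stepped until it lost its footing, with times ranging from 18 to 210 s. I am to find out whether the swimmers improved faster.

My first question about rod data after spinal injury is whether the times all represent effort. Injured rats sometimes make no attempt to hold on, however well they were trained. When those trials are entered as 0 s, they get mixed up with true inability, which lowers the means, usually widens the spread and dilutes group differences. Such data need a separate attempt code and a rule for handling refusals.

Here, though, every rat took hold and stepped until it fell, and the shortest time is 18 s. There are no zeros to interpret and no sign of animals jumping or letting go. I can use the latencies as recorded.

I will average the three trials for each rat in each week and fit a mixed model with group, week and their interaction, allowing for repeated measurements on each rat. The interaction addresses whether the swimmers improved faster. After inspecting the residuals, I will report the difference in improvement with its confidence interval and plot the individual trajectories, keeping all the animals in.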